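Daily pen marks behind a seedling's root tip can reveal something that its final length hides. On rapamycin plates, Arabidopsis roots may slow for only a day or two, possibly because the drug precipitates. A measurement on day six blends inhibition with recovery. I take from this that one endpoint understates any effect that fades.

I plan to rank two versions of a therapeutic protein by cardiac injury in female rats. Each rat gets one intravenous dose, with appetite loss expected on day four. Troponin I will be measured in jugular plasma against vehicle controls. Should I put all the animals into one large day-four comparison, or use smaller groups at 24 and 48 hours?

The large comparison assumes that a difference lasts four days, when recovery could erase it. Day-four troponin would be my final root length, and the two versions might tie falsely. Unlike a marked plate, though, late plasma can't be read backwards, so I need actual early samples.

Mice can have high markers while looking well and normal ones when sick, probably because release ebbs while damage remains. Reports conflict on whether troponin drops after 36 hours or is still up at 48, and rabbits can peak later still. I therefore need to check rats directly.

I'll take 24 and 48 hours, with controls at both and 6–8 hours if affordable, extending the series if values are still climbing. Routine histology isn't a dependable fallback, so I'll also fix heart for electron microscopy.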